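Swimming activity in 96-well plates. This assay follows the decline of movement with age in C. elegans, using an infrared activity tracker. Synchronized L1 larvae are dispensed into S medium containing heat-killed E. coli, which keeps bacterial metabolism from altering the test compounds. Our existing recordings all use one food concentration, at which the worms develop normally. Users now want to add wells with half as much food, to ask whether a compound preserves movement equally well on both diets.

Grow all the worms on the established concentration, and introduce the lower one only when they are young adults. Heating probably destroys nutrients needed for growth, so a sufficient ration may have almost nothing to spare. Halving it at L1 can fill the wells with arrested dauer larvae, and the tracker would report their signal as though it came from adults.

1. Standardize the heating temperature, heating time, food storage and worms per well. Any of these may move the point at which growth fails.
2. Rear one population, wash the young adults, and dispense them into the two diets. This keeps development identical. If you reared them on live bacteria, plate some of the final wash to detect carryover.
3. If the diet must begin at L1, first set up wells at 200, 100, 75, 50 and 25 percent of normal, using the actual food batch. Matching wells of live food will show what is due to heating.
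4. Count the proportion of adults under a microscope each day for about a week, because activity alone cannot establish stage. Dauers are thin and dark and do not pump. Confirm a sample by survival in 1 percent SDS.
5. Book the tracker only after finding a concentration at which nearly all larvae mature, since a few escapers are a biased sample. Otherwise use a milder dilution, increase the baseline, or return to step 2.
6. Verify adulthood in every condition before recording, and recheck each new batch, since preparations vary.

Avoid casual substitutions. Added peptone can shorten life, and live food, although it tolerates much more dilution, brings back compound metabolism.

The evidence for a twofold limit is thin, and richer rations or other killing methods may behave differently. Step 3 locates the limit for your own food.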